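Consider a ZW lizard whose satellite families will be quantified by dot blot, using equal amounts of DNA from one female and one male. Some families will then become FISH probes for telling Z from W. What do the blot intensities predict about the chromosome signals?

Let Z and W be copies per sex chromosome, and Af and Am each animal's autosomal total. Blots sum these, so approximately

female/male = (Af + Z + W)/(Am + 2Z).

Position never enters. Large shared autosomal totals pull the ratio toward 1, while Af exceeding Am raises it without sex linkage. Observed examples amount mainly to one frog satellite apiece.

Therefore, map the top-ratio family alongside two or three abundant unbiased families, considering the commonest too. Use several lizards per sex, including those blotted, and keep probes whose position or strength consistently separates Z from W.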